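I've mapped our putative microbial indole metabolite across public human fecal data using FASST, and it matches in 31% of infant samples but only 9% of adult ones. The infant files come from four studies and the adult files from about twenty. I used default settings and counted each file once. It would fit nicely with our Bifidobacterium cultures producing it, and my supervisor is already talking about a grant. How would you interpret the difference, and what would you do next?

I'd treat it as a promising lead, but not yet evidence of an age difference. Your effective sample size is closer to four studies versus twenty, and age is confounded with extraction, instrument and MS/MS coverage. A missing match may only mean the ion was never fragmented. The biology is plausible, since infant-associated bifidobacteria make indole-3-lactic acid.

I would work in this order:

1. Rescore every hit against its original, unfiltered spectrum and recount, since FASST scores simplified spectra and can pass poor matches. Start with cosine 0.7, five matched peaks if available, and 10 to 20 ppm precursor error. Inspect typical and borderline mirror plots, because indoles share fragments and can arise by in-source fragmentation.

2. Plot detection rates by study, counting each person once, since infant cohorts often sample repeatedly. Drop each infant study in turn. If one carries the difference, you have a finding about that cohort or method.

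3. Check the denominators. Use ReDU metadata to remove blanks and QC pools, retain comparable polarity and acquisition methods, and see whether common fecal metabolites show the same gap.

4. Confirm your culture compound against a standard by retention time and MS/MS, including likely isomers. Run uninoculated medium, and feed labeled tryptophan to test production.

5. Extract MS1 peak areas within studies, ideally any containing both ages. Where sequencing exists, test the association with Bifidobacterium, allowing for age, feeding and antibiotics.

If the public studies aren't comparable, run a targeted pilot on perhaps 20 to 30 stools per group, randomized together with an internal standard and normalized to dry weight.

Do the first two steps before anyone drafts aims, as they should take a day or two. If the pattern survives rescoring and holds across studies, that plus confirmed culture production makes good preliminary data. For now, tell your supervisor that candidate spectral matches are more frequent in the infant datasets, with identity and source still to be established.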